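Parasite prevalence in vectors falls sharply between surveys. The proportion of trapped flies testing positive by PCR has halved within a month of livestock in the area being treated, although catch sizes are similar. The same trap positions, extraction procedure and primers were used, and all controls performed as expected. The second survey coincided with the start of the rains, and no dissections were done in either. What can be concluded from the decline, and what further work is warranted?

Fewer trapped flies contain parasite DNA, but this does not establish that transmission fell or that treatment was responsible. PCR also detects parasites in recent blood meals, especially if abdomens were extracted, so treating livestock can lower positivity while infective flies persist. The rains could equally have brought an influx of young, uninfected flies or changed host use, even with similar catches.

First put confidence intervals on the decline, allowing for clustering by trap, and compare species, sex and blood meal sources in the stored material. Then survey treated and untreated areas together across seasons, with age grading, livestock testing and dissection for mature infections (or, as a proxy, PCR on heads and mouthparts). If these are tsetse, swallowed trypanosome DNA seems to clear from heads within about a day but can last a week in abdomens, so check by testing both separately in any intact flies from each survey. A greater fall in mature infections among flies of similar age in treated areas would support a treatment effect.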